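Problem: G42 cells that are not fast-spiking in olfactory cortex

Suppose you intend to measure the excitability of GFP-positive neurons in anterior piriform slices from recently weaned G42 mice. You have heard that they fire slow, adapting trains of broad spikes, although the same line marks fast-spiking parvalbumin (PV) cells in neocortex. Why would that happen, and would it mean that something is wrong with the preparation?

This firing is expected there in young mice. The line probably labels a small, distinct population, which could be unusual PV cells, late-maturing ones or another type.

To check your preparation, record about five green cells each in piriform cortex and neocortex of the same slices, comparing input resistance, spike width and maximum rate. If both groups miss published values, examine technique, age and the line. If only piriform cells do, work from your own measurements and stain for PV. Treat positive cells as a likely local variant, and leave negative ones unclassified.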